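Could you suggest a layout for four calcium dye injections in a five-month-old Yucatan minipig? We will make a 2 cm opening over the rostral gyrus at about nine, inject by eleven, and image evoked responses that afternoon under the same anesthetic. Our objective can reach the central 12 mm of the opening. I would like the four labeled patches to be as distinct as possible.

Center a square of four sites in the opening, spacing them as widely as your objective allows. Avoid the sagittal sinus and surface vessels, and photograph the positions so you can find them under the microscope.

Grouping sites toward the midline matters when a young pig recovers and grows for weeks or months before imaging, because its remodeling skull can cover the lateral cortex. You are imaging that afternoon, so the bone has no time to change. An offset would only cost you separation. Use the whole reachable field.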